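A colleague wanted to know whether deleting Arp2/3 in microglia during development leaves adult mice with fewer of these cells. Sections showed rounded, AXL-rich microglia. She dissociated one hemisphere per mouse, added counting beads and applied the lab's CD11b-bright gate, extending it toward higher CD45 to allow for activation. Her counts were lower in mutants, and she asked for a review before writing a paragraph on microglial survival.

Most people would extend the gate upward too, but these reactive microglia can remain CD45-low while a subset loses much of its CD11b. The missing cells may still be in her files.

She should regate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and inspect every CD11b level against a fluorescence-minus-one control. If the CD45-low band splits, she should add both populations before converting events to cell numbers. Because this pattern rests on one model, she should also count parenchymal PU.1-positive cells in sections and score their CD11b before claiming cell loss.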